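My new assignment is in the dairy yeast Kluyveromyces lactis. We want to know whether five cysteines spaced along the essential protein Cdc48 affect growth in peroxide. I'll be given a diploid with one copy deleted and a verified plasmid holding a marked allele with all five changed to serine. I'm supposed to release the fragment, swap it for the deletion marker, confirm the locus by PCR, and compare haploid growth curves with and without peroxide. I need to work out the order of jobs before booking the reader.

The schedule needs a sequencing step between dissection and growth curves. In Saccharomyces cerevisiae, one design of multisite CDC24 fragment can exchange with the deletion marker and pass PCR, yet leave haploids with wild-type sequence at one or both sites closest to the 5′ end. I don't know that this extends to my gene or species. Still, none of my planned checks reads the five codons in the finished strain, so an unchanged growth curve could come from a cysteine I never replaced.

My order of work will be as follows.

1. I'll integrate the fragment and use marker exchange and PCR to find candidates.
2. I'll sporulate those and isolate haploids carrying the new marker.
3. From every haploid I mean to assay, I'll make genomic DNA and sequence the complete allele. The interpretation rests on this.
4. I'll compare the reads with the input construct. Five serines means the integrant is usable. A remaining cysteine means that substitution hasn't been tested, and I won't take its persistence as a sign that the cell needs it.
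5. If losses keep occurring, I'll try the full allele on a centromeric vector suitable for K. lactis, transforming the heterozygous diploid and sporulating to get haploids with deletion and plasmid together.
6. I'll sequence the allele from those too. Because the native locus and fixed copy number would be gone, their control will carry the wild-type gene on that vector.

Is this sure to get me the mutant? I can rely on the sequencing to tell me whether a given haploid has every change, though it does nothing to prevent a loss. The plasmid is only worth a try. It is a workable route for CDC24 in S. cerevisiae, but it isn't established that it keeps substitutions any better than integration does.

I'll start with integration and book the reader for after the sequences come back.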